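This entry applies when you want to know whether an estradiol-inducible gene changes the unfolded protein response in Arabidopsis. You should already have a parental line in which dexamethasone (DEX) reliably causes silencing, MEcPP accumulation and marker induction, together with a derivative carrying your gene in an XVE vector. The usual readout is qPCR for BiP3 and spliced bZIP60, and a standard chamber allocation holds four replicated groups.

Estradiol can suppress these markers in plants that carry no XVE construct, even while silencing and MEcPP accumulation proceed normally. Testing the derivative alone can therefore suggest protection where there is none.

1. Allocate space first to the parent receiving DEX plus estradiol, because it exposes the inducer's own effect. Support for that effect is limited, so measure it under your conditions.
2. Add the parent with DEX plus vehicle, and the derivative under both treatments. Postpone unstressed baselines, which cannot separate gene from inducer under stress.
3. Treat all groups together after germination, because earlier estradiol can stunt seedlings. Use the mildest exposure that reliably induces the protein.
4. Confirm comparable silencing, and compare the two lines without estradiol, to catch leakiness or insertion effects.
5. Average Ct(reference) − Ct(marker) by group, and calculate estradiol minus vehicle for each line. Subtract the parental change from the derivative's to remove the inducer's contribution.
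6. Report this two-way ANOVA interaction with its confidence interval, because a decline shared equally by both lines is no evidence that your gene acts.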